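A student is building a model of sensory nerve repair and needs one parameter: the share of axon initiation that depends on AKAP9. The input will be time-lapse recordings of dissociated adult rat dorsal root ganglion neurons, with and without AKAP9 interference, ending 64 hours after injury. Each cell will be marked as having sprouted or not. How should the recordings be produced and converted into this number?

Start from what creates a recorded axon: a neuron must stay viable and then initiate. Call those probabilities v and q. The raw treated-to-control sprouting ratio is approximately

R = (v_treated / v_control) × (q_treated / q_control).

The desired share is D = 1 − q_treated / q_control, which equals 1 − R only when survival matches.

The obvious reagent, the Golgi-displacing AKAP9 fragment, breaks that condition. It serves for readouts at 24–36 hours but reduces later viability, so the model would attribute deaths to AKAP9 dependence. Restricting analysis to survivors may instead select weak expressers and understate D.

Generate the recordings with CRISPR knockout, which takes effect soon enough in these neurons. Nucleofect fresh cells with membrane GFP and BFP-marked Cas9 carrying an AKAP9 or non-targeting guide. Confirm depletion in parallel dishes at 48 hours, since support for that timing is thin. Film from 24 to 64 hours and verify similar survival. Estimate each q as initiators divided by viable, initially axonless, marked neurons, then calculate D per animal. This parameter describes whole-cell AKAP9 loss and says nothing about elongation.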